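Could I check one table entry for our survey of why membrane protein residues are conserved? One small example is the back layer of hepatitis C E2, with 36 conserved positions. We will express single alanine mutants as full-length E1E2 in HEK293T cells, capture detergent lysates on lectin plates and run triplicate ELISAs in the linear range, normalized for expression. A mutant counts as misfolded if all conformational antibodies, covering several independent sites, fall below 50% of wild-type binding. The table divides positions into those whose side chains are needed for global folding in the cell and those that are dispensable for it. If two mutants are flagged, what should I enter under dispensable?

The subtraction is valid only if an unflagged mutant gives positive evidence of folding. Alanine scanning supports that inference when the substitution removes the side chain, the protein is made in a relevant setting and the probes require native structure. Meeting those conditions does not show that the protein is still in its cellular state when the probes reach it. Here it is made in a membrane, then extracted with detergent and enriched on lectin. Would a mutant receive the same verdict without those steps? They could alter epitope exposure or favour a subset of molecules, and neither triplicates, linearity nor normalization would reveal that.

Principle alone gives neither the direction nor the size of any disagreement. Those had to be measured experimentally for E1E2: the formats mostly agree, but many back layer mutants that pass in lysate ELISA look globally impaired when stained in cells, and the flagged count can be many times higher. The evidence is thin, the cause is unresolved, and cell staining is not an absolute standard. Still, a direct comparison would show which of your positions are in doubt.

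Enter no count under dispensable yet, since 34 risks being a large overestimate. Test the 34 passing mutants by flow cytometry of fixed, permeabilized cells with the same antibodies and criterion. Count those that pass in both formats, and list disagreements as format-dependent.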